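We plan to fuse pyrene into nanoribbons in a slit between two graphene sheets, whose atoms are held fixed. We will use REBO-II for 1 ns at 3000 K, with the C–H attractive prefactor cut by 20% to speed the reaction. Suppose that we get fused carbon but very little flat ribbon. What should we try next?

Heat damage to the walls can be dismissed, since they cannot move. I would question the strength of your acceleration, because a change that hastens one step can deplete something needed later. Heating surfactant vesicles to load doxorubicin traps less drug, probably because it drains the gradient that draws the drug in.

Your cut lowers the C–H bond energy to about 3.2 eV, and what it may deplete is edge hydrogen. Inside nanotubes, uncapped carbon curls, and ribbons need roughly 3.7–4.0 eV. I suspect the same overshoot in your slit, which you might wrongly blame on its geometry.

Try less weakening. Restore the prefactor and raise the attractive exponent from 1.4344 to 1.54 Å⁻¹, giving 3.8 eV. Since the window may shift in a slit, scan 1.50–1.57 in steps of 0.01, keeping all hydrogen. Count hexagons, and measure planarity and bound hydrogen. If I am right, an intermediate value should give flatter, hexagon-rich carbon with capped edges.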